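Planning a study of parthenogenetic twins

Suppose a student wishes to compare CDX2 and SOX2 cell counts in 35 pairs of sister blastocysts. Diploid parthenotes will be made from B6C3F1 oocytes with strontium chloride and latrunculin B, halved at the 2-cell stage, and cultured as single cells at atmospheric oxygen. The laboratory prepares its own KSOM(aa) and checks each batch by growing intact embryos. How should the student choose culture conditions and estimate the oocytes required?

A medium must be tested on the kind of embryo it is meant to support. Home-made KSOM(aa) carries intact parthenotes and split fertilized embryos to the blastocyst stage, but split parthenotes develop erratically in it. The cause has not been identified. Neither the batch check nor the rate for either healthy group predicts the student's yield.

The student should begin with a commercial single-step human IVF medium, such as GM501. Pairs from a single activation are distributed between this and the laboratory's medium, with sisters assigned together and intact parthenotes grown in parallel. After 72 hours, each pair is classed as having two, one or no blastocysts.

The oocyte requirement is 35 / (a × s × p × i). Here a is the fraction of oocytes activated and cleaved, s the fraction of those successfully split, p the fraction of split pairs giving two blastocysts, and i the fraction of complete pairs successfully imaged.

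The student should use the commercial medium unless KSOM(aa) matches it, and take p from the medium chosen.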